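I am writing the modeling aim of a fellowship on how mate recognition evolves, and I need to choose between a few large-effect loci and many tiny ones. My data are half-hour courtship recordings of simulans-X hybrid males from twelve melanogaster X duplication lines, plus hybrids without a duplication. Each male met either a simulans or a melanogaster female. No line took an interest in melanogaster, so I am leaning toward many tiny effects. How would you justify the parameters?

Your recordings cannot yet separate those models. If several redundant cues each suffice for rejection, even a segment with a large effect on one response will produce no courtship of melanogaster females.

Measure preference with F1 hybrid females, which bear the melanogaster pheromone but deter males less. First establish that duplication-free hybrids court them occasionally while favoring simulans females, and that hybrids with a complete melanogaster X do the reverse. Then test roughly 80 males per line with F1 females and 80 with simulans females, counting those that court in at least three of the 30 minutes.

Each line's score is its F1 courting fraction minus its simulans courting fraction. Seek positive scores using Fisher's exact tests with Holm correction, and judge them against the remaining lines. Do not derive effect sizes from the duplication-free males. Carriers court far less overall, and your model would treat that as preference.

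Confirm hits with pheromone-perfumed versus solvent-treated simulans females. Keep both models in the proposal for now, since experience with this assay is limited and duplications cannot reveal recessive alleles.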